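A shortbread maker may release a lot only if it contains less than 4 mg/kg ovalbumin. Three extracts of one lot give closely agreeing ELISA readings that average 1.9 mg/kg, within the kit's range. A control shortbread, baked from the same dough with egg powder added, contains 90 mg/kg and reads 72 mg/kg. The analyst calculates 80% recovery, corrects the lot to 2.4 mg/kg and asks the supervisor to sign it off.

Readings like these arise when protein is extracted from baked food and compared with kit standards that were never baked in that food. Only part of the protein registers, and that fraction can shrink as concentration falls.

**1. Should the supervisor sign?**

No. The control contains over twenty times the limit. Egg recovery can be about 80% at that level but only 35–40% at a few mg/kg, so the correction could understate content twofold. Tight replicates and an in-range reading do not exclude this bias. The lot fails if recovery is below 1.9/4, or about 48%, which is plausible. Hold it. The evidence for the size of the decline comes from one kit and recipe, so the bakery must measure its own.

**2. What should the laboratory prepare and measure?**

It needs incurred references, meaning shortbread with egg added before baking. Make a blank and levels near 2, 4, 8 and 20 mg/kg, using a diluted premix to spread the egg evenly. Calculate each true concentration as ovalbumin added divided by finished mass. Extract every level several times alongside the lot, and divide each mean reading by its true concentration to get recovery. A single factor is valid only over a range where recovery is flat.

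**3. How is the lot judged if recovery varies?**

Find the reference readings y1 and y2 on either side of the sample reading y. With true concentrations c1 and c2:

content = c1 + (y − y1)(c2 − c1)/(y2 − y1)

Suppose, for practice, that the 4 and 8 mg/kg references read 1.5 and 3.6. Content is then 4 + 0.4 × 4/2.1, or about 4.8 mg/kg, and the lot fails. Do not extrapolate below the lowest reference. Check the curve with an independently prepared 4 mg/kg reference, and release only lots that read below it by more than the measurement uncertainty.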